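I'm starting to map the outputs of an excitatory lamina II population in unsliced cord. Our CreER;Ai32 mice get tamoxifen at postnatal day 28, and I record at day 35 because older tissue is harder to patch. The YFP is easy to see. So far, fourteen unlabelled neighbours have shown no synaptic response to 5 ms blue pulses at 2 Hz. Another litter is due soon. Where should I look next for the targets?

Most people would patch more neighbours or try another lamina, but your labelled cells probably aren't firing. Seven days after induction, visible YFP can accompany a depolarization of just a few millivolts, apparently because opsin builds up slowly.

1. Inject the next litter at day 14 and keep recording at day 35. This matters most, as it provides three weeks of expression without older tissue.
2. Record labelled cells first. Measure peak current at −70 mV with 500 ms of light, and plot it against time since injection. Three weeks is a guide from just one driver, so yours may differ.
3. Let those cells sit at rest, and measure spike success and jitter at 0.1, 2 and 10 Hz. Even constitutive Nts-Cre cells often miss at 2 Hz in unsliced cord.
4. Once firing is dependable, return to the same neighbours with ten 5 ms pulses at 0.1 Hz. Look for brief, fixed latencies, then test candidates in tetrodotoxin plus 4-aminopyridine.

Set the fourteen recordings aside, since they cannot yet tell you whether those cells were connected.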